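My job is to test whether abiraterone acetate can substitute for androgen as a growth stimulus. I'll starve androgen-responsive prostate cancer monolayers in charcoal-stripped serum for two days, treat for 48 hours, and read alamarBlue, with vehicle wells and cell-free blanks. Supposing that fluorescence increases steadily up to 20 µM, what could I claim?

I'd be inferring growth from enzyme activity, and a compound can affect a reporting enzyme separately from the process reported. Oxidants make bacterial gene induction look too small, probably by impairing the reporter β-galactosidase. My reporters are the cells' dye-reducing enzymes, and if their output rose, I'd announce growth that never occurred.

So I couldn't claim stimulation. This drug produces just such a rising curve in these conditions, with DNA and ATP static or slightly down, and blanks cannot detect it. I'll measure both in matched wells at each dose. If fluorescence consistently outruns DNA, each relative to vehicle, I'll report greater reducing activity per unit DNA. Growth will require more DNA or higher counts.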